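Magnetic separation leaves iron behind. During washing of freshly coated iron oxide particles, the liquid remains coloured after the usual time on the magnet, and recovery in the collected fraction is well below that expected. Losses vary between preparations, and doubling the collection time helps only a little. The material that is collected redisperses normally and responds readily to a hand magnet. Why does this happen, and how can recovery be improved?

Most likely, the coating has dispersed the smallest particles so well that the magnet cannot collect them. Magnets mainly capture clusters, so recovery varies with clustering and extra time helps little.

Add one to two volumes of acetone or ethanol to flocculate them, collect on the magnet, and redisperse before they dry. If the solvent also precipitates free coating, use centrifugal ultrafiltration, typically 100 kDa. A steel wool column against the magnet is another option.

Less often, the colour is dissolved iron, especially after hot or acidic coating with citrate. To check, spin some through a 10 kDa filter. Brown retentate with colourless filtrate means particles. Yellow, iron-containing filtrate means dissolution, which calls for shorter, cooler or less acidic coating. Keep the washes until you know which you have.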